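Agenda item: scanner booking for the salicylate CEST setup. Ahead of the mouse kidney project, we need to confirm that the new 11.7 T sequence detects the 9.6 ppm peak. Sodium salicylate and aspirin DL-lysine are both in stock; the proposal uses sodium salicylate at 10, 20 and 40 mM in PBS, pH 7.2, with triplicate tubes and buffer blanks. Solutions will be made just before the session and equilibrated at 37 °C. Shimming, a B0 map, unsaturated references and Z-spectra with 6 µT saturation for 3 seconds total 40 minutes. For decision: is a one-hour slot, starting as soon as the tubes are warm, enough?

Forty minutes of scanner work leaves twenty for loading, positioning and clearing out, so the hour fits unless something in the tubes needs time to develop. The signal near 9.6 ppm comes from salicylate's phenolic proton, whose exchange is slowed by a hydrogen bond to the neighboring carboxylate. In aspirin DL-lysine that position is acetylated, and the peak would only grow in as it hydrolyzed. The proposal uses sodium salicylate, however, so the proton is there as soon as the powder dissolves, and fresh solutions need no waiting period.

Sensitivity seems unlikely to force a longer session. At 11.7 T, the offset is about 4,800 Hz from water, while 6 µT corresponds to roughly 255 Hz, so direct water saturation should be modest. That field is also well suited to a proton exchanging on the order of a thousand times per second near neutral pH, and three seconds allows substantial contrast to build. At 10 to 40 mM, you should expect effects of several percent or more, with no tissue magnetization transfer background in PBS.

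Field variation across a bundle of tubes could shift the apparent peak, but shimming and the B0 map are already included in the forty minutes. The tubes might cool somewhat in the bore, changing the exchange rate and therefore the amplitude. That would matter for calibrating exchange rates, but it won't remove the peak, and detection is all this session has to establish. The blanks, triplicates and concentration series will let you distinguish a real signal from an artifact in one tube.

Warming happens before the slot begins, so it takes nothing from the margin. Book the one hour and start with the sodium salicylate tubes as soon as they are warm.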